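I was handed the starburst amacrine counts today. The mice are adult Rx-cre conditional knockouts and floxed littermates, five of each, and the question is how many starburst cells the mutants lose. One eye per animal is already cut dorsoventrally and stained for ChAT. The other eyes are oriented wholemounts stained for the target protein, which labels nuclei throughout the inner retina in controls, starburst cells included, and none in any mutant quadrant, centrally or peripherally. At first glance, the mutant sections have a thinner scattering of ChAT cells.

My first decision is whether these sections will do. They would mislead me if Cre had finished the job nasally and left the rest of the retina mosaic, as Rx-cre sometimes does. I would then be counting cells with a working gene and underestimating the phenotype. But the wholemounts from these very mice lack the protein everywhere. Deletion is uniform, so any consistently matched plane is fine, and I'll use the slides I have.

First I'll ask someone to hide the genotypes. Then I'll pick three intact, nonadjacent sections per mouse at or near the optic nerve head, all cut at the same thickness.

On each section I'll image a central and a peripheral stretch on both sides of the disc. Starburst density changes across the retina, so those positions must be the same in every animal. I'll hold the microscope settings constant too.

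Next I'll count ChAT-positive cell bodies with a visible nucleus. I want separate tallies for the inner nuclear layer and the ganglion cell layer, since a change in one population could be blurred by adding them together. I'll express each tally per millimetre of retina.

After averaging to one value per mouse for each layer, I'll uncover the labels. Fractional loss is one minus the mutant mean divided by the control mean. I'll plot all ten animals and give a confidence interval.

A drop in ChAT expression could pass for missing cells, so I'll stain spare sections for a second starburst marker, such as SOX2, taking care to exclude the glia that it also labels.

If both markers show a partial loss, I'll report it at face value. The remaining cells are living without the protein, and I can include the existing wholemount images to document the deletion.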